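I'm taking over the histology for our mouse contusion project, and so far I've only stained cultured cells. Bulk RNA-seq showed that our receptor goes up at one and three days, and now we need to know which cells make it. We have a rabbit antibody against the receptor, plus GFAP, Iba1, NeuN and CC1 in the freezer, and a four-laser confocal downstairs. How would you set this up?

I'd pair the receptor with one or two markers at a time on fixed frozen sections. Check hosts first, since Iba1 and GFAP antibodies are often rabbit too. Goat Iba1 and chicken GFAP solve that.

1. Collect sham, day 1 and day 3 cords, about five mice each. Perfuse with 4% PFA, postfix for 4 hours, sink in 30% sucrose and cut 20 µm transverse sections onto charged slides.
2. Titrate the receptor antibody alone at 1:100 to 1:1000. Include an injured no-primary control, since blood and macrophages autofluoresce, and ideally knockout tissue for specificity.
3. Block for an hour in 5% donkey serum with 0.2% Triton. For mouse primaries, add an anti-mouse Fab block, because injured cord is full of IgG.
4. Incubate overnight at 4°C, combining the receptor with GFAP and CC1 on one slide, Iba1 and NeuN on another, and CC1 and goat Sox10 (worth buying) on a third.
5. Apply cross-adsorbed donkey secondaries at 1:500 for two hours with DAPI, putting the receptor in 647, where autofluorescence is lowest.
6. Take sequential 40x stacks with fixed settings at matched distances from the epicentre, and score cells blind in single planes, separating grey and white matter. By day 1, CC1 can label grey matter neurons near the lesion, making a neuronal receptor look induced in oligodendrocytes. Require a Sox10-positive nucleus there, or restrict oligodendrocyte claims to white matter.

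That early rise could come from infiltrating cells, so add Ly6G for neutrophils, and remember that Iba1 labels both microglia and macrophages. If the receptor antibody is unconvincing, switch to RNAscope, which also shows more directly which cells make it.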